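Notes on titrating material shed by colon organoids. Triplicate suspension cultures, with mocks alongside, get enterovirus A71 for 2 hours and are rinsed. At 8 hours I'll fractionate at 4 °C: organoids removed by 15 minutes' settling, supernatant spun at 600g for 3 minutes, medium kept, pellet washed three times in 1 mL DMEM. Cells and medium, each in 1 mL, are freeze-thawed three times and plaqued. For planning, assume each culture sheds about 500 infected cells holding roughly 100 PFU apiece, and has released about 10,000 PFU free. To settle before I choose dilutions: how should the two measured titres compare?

Your planning figures put about 50,000 PFU in shed cells against 10,000 free, so the question is whether fractionation distorts that fivefold gap.

Free virus could linger in the pellet and be counted as cell-associated. Virions of about 30 nm will not sediment at 600g, however, and even if you leave 100 µL behind each time, the first removal and three washes reduce 10,000 PFU to roughly one. Some may stick to cells, but even a tenth of the free pool would add only 2% to the cell titre.

Losing cells matters more. At 4 °C, a single cell sinks at roughly 2 µm per second, or about 2 mm in 15 minutes, whereas a 100 µm organoid falls around a hundred times faster. Settling should therefore clear the organoids while costing perhaps 10 to 20% of the shed cells. At 600g, those cells move about a millimetre per second, so three minutes is ample. The pellet will be practically invisible, so leave a little liquid over it. Losing 10% at each of four spins would still leave a gap of about threefold, and erasing it would take an overall loss of 80%.

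Expect the cell fraction to titre about three to five times higher than the medium, at roughly 30,000 to 50,000 PFU/mL against 10,000 PFU/mL. Freeze-thawing should release most of the intracellular virus with little inactivation. If you plate 100 µL, the 1:100 dilution should give about 30 to 50 plaques for cells and 10 for medium, so run 1:10, 1:100 and 1:1,000 for both.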